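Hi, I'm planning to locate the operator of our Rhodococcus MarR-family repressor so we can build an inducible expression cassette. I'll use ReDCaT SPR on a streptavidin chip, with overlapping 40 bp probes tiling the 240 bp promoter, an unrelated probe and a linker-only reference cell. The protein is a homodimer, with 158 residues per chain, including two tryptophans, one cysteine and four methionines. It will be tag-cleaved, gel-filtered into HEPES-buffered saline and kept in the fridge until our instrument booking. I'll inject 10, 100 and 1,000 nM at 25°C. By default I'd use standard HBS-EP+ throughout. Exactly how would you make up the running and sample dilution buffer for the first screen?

The outcome I most need to avoid is a flat response across every tile, which would send me looking for the operator elsewhere when the protein was simply inactive. So I'm asking what HBS-EP+ could do to this repressor.

Its 150 mM NaCl is reasonable for specific DNA binding. I might see general stickiness at 1,000 nM, but the lower concentrations and unrelated probe will expose that. EDTA could strip a required metal, and a few MarR proteins do need zinc to bind DNA. Most don't, though, and nothing here suggests this one does, so I'll keep it. The tryptophans and methionines give me no particular reason to change the buffer.

The cysteine is harder to dismiss. Several MarR proteins, notably the OhrR group, sense oxidants through cysteine, and one per chain is enough. Oxidation can release them from DNA, and even an incidental cysteine can form unwanted disulfides between chains. This protein will sit in aerated buffer without reductant for an unspecified time, then be diluted into polysorbate, which accumulates peroxides. It could have looked like a perfect dimer on gel filtration and still bind poorly on the day. Neither of my negative controls would reveal that.

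I don't know whether this cysteine is reactive or even exposed, so inactivation is a possibility, not my expectation. But reductant costs almost nothing: streptavidin has no cysteines, and DNA capture is unaffected. It can't reverse oxidation to sulfinic or sulfonic acid, however, so protection has to begin during storage.

The risk of a false negative is enough for me to depart from plain HBS-EP+. I'll use 10 mM HEPES pH 7.4, 150 mM NaCl, 3 mM EDTA and 0.05% P20, with 1 mM DTT added that morning, taking running buffer and all sample dilutions from the same bottle. I'll also include 1 mM TCEP, pH-adjusted, in the gel-filtration and storage buffer, since it lasts better in the fridge.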